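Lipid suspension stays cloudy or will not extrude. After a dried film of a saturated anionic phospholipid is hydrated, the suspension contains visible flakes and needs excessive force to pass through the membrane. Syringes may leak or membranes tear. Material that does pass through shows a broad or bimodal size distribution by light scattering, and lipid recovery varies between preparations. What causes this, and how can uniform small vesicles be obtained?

Most likely the lipid is below its gel to fluid transition temperature during hydration or extrusion. Gel phase bilayers hydrate poorly and block the pores, causing leaks, torn membranes and variable recovery. Transitions are about 23 °C for DMPG, 35 to 40 °C for DMPS, 41 °C for DPPG and 54 °C for DPPS.

For the next preparation, keep everything 10 to 15 °C above the transition:

- Make a thin film and dry it under vacuum for at least two hours.
- Hydrate at 1 to 2 mM in prewarmed buffer for an hour, vortexing periodically.
- Freeze and thaw five times, rewarming fully each time. Cloudiness is normal at this stage, but flakes should be gone.
- Equilibrate the loaded extruder on its heating block for ten minutes, since cool syringes can undo the earlier heating.
- Make 21 gentle passes through a supported 100 nm membrane. An odd number leaves unextruded material in the starting syringe.

Expect a translucent suspension with one peak around 100 to 130 nm and a polydispersity index near or below 0.1. A sudden loss of resistance usually means a torn membrane.

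If heating does not solve it, consider these causes:

- Divalent cations or low pH can aggregate anionic lipids and raise the transition. Try a film in 20 mM phosphate with 1 mM EDTA near pH 7. If it disperses, your buffer was responsible.
- A thick or uneven film sheds persistent flakes. Ensure the stock dissolves completely, adding methanol and a trace of water to the chloroform if needed, and use a larger flask.
- An overloaded membrane resists even a smooth suspension. Dilute it and extrude through 400 nm first.

As a fallback, or for smaller vesicles, probe sonicate in pulses above the transition, then spin out titanium debris. Measure recovered lipid by phosphate assay, or Stewart assay in phosphate buffer, and use the vesicles within a day or two.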